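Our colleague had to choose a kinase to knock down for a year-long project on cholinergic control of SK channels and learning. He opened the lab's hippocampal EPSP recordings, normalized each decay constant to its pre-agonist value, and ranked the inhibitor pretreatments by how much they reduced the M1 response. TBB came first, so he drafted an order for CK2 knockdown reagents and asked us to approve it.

The order should wait, because this ranking can reward the wrong drug. TBB can slow decay unaided, even with SK blocked, leaving little room for an agonist that still inhibits the channels. His normalization would disguise that as blockade.

He should choose the target from voltage-clamped SK tail currents, comparing vehicle with CK2 and PKC inhibitors. After ending each recording in 100 nM apamin, he should calculate (I_agonist − I_apamin)/(I_baseline − I_apamin) and pursue the kinase whose inhibition moves this toward 1. Results elsewhere are inconsistent, so he should also check his raw baselines for slowing.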